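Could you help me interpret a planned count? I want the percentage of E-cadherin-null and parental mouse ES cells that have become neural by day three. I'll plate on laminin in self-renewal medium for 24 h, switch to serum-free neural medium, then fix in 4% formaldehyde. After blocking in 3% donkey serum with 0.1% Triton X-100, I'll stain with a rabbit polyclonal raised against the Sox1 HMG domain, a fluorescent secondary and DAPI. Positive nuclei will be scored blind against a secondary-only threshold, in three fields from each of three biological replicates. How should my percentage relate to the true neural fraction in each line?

The main thing to consider is what your antibody will recognise. The HMG domain is the most conserved part of Sox1, roughly 90% or more identical to those of Sox2 and Sox3. A polyclonal raised against it is therefore very likely to bind all three, unless it has been cross-absorbed. Sox2 is abundant in the nuclei of undifferentiated ES cells and persists in epiblast-like cells and neural progenitors, so even partial cross-reactivity could lift non-neural cells above your threshold. At day three, those cells may well make up much of the culture. The secondary-only control cannot reveal this, because the unwanted signal comes from the primary and will look convincingly nuclear.

The error also need not cancel between lines. If losing E-cadherin changes how quickly cells leave pluripotency, one line will retain more Sox2-positive, Sox1-negative cells. Cultures that were truly 20% and 60% neural could both score around 90%, to take an illustrative case. Neurons that have already switched off Sox1 would pull the count the other way, but there should be too few by day three to matter.

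I would expect your percentage to overestimate the neural fraction in both lines, probably substantially, and to compress or hide any difference between them. It would mostly measure cells expressing any of Sox1, Sox2 or Sox3. Switch to an antibody against a divergent region of Sox1 outside the HMG domain, and check that it leaves undifferentiated cells of both lines essentially negative while staining known neural progenitors. Use those undifferentiated cells to set the threshold, and co-stain for Oct4 so that you count Sox1-positive, Oct4-negative nuclei. Staining your self-renewing cultures with the present antibody is a quick way to confirm the problem, since widespread nuclear signal there would rule it out as a neural marker.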